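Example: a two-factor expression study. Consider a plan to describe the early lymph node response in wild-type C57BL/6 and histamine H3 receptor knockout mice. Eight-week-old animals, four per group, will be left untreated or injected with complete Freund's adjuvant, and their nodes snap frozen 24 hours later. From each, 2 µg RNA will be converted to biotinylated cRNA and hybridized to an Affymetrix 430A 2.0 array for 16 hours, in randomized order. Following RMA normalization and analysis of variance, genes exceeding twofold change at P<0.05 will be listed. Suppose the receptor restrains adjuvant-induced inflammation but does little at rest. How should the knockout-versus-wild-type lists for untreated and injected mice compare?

Each array measures roughly 22,000 probe sets, and RMA puts their intensities on a common log scale. A gene enters a list only if its genotype difference is both larger than twofold and statistically significant against the variation among mice.

With so many comparisons, could chance fill the lists? A cutoff of P<0.05 alone would admit roughly a thousand probe sets even with no true differences, but the twofold requirement is much stricter. For an illustrative standard deviation of 0.25 log2 units and four mice per group, twofold is more than five standard errors. Only a small number of unusually variable genes should pass by accident. Labelling and probe biases are shared by the genotypes, and randomized processing keeps technical drift from tracking either one. A few entries may be false, but that would not mimic a broad, coordinated inflammatory difference.

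The untreated list should therefore be short, and the injected list clearly longer. At rest the receptor is doing little, so removing it changes few transcripts. After adjuvant, the knockout lacks a brake, and its nodes should show higher levels of inflammatory transcripts, such as those for cytokines, chemokines and markers of recruited myeloid cells. Most of these genes should be absent from the untreated list, and in the analysis of variance they will appear as a genotype-by-treatment interaction.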